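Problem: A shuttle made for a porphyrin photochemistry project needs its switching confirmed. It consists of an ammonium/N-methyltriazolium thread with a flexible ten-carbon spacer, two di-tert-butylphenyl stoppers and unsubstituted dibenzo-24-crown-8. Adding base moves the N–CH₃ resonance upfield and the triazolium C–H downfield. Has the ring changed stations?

Rejecting this sample over its upfield methyl would mean discarding a working shuttle. A downfield change is expected when the crown carries a flexibly tethered porphyrin, which probably folds against the vacant triazolium until shuttling displaces it. This crown is unsubstituted, so there is no porphyrin shielding to lose.

Read the spectrum in the usual way. The arriving crown shields N–CH₃ with its benzene rings and deshields the triazolium C–H through hydrogen bonding. Confirm that the CH₂ groups flanking the ammonium moved upfield, and record the ring as having reached the triazolium.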